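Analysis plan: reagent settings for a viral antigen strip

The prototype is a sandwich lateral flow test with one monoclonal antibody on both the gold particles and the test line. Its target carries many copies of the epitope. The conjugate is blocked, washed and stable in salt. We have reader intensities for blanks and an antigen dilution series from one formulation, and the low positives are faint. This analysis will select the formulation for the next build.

Titrate antibody per particle and conjugate per strip together, going below and above both current settings. Simply adding more can weaken the line. The detector reaches the antigen first and can apparently occupy the epitopes needed for capture, even with washed conjugate and a multivalent target.

1. Salt-challenge an antibody series on gold at optical density (OD) 1. The minimum stabilizing loading is the lowest that keeps A540/A620 near 3.
2. Prepare blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that amount, and check their spectra for aggregation.
3. Test each at OD 0.5, 1, 2, 4, 6 and 8, holding volume constant. Run duplicate blanks and positives, including a weak positive in real matrix.
4. Map intensity and background against both factors. Select the strongest stable condition with clean blanks, extending the grid if it falls on an edge.

No direction will be assumed, because results differ between labs. Some strips peak near OD 0.5, while others improve until background intervenes at OD 4–6. Replicated serial dilutions of the old and new formulations will check whether the detection limit improves.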